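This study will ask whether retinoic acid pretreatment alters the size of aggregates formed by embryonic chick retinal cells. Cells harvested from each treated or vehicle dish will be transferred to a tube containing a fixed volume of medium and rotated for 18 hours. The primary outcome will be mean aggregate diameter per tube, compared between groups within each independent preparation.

All tubes will start at one counted density, provisionally 0.3 million cells/ml, with duration, speed and cell composition matched. Transferring whole harvests could make unequal yields look like an effect on aggregation. In rotating quail enteric neural cultures, 18-hour diameter is nearly constant at 0.17–0.5 million cells/ml, while 0.67–1.0 million gives smaller, much more numerous aggregates. Retinal cells may differ, so any higher density must first match 0.3 million for size, viability and unincorporated fraction in triplicate tubes from one preparation. The primary analysis will compare only tubes seeded at equal density.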